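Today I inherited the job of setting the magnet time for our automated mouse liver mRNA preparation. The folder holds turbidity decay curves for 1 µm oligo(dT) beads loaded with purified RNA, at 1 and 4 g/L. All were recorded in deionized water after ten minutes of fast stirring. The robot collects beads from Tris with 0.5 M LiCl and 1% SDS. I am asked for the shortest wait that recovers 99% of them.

I could fit these curves, but that assumes the water contained single beads. Low salt makes that sound safe, yet loaded beads can reach about 3–6 µm within minutes in stirred water. In our salty detergent buffer they should remain around 1.1 µm. Clusters reach the magnet sooner, so the fitted wait could leave product behind. Clustering also lowers turbidity without removing any beads.

My priority is therefore new curves with loaded beads in the robot's buffer. Our spare carboxyl beads won't settle the question, since they stay single in water anyway.

I'll calibrate the sonicator by timing the temperature rise in water, using P/V = ρ·cp·ΔT/Δt with water's density and specific heat capacity. Before every run, I'll give 0.4 L one minute at about 50 kW/m³. The refrigerated stock needs this too, because even lysis buffer allows clumping overnight. Frozen or dried stock also needs redispersing, and for freeze-dried beads I'd use ten seconds at about 1,350 kW/m³ in 15 mL.

I'll take 4 g/L first, as trouble will show there soonest. I need a size immediately, another every five minutes while stirring, and a microscope check. Feed sizing continues during collection. If it drifts, I'll sonicate again or fit using the measured distribution. The wait will come from the 99% point for single beads.

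Afterward I'll assay binding capacity and RNA integrity. Mild sonication should preserve capacity, but I have no assurance about harsher treatment, drying or the RNA itself.

My expectations come from just one bead type with purified RNA, so liver lysate needs its own check. So do our dilute washes and eluent, which might act like water. RNA bridging and protection by SDS are only likely explanations. If we need the cause, I'll add unloaded oligo(dT) beads and buffer without detergent.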